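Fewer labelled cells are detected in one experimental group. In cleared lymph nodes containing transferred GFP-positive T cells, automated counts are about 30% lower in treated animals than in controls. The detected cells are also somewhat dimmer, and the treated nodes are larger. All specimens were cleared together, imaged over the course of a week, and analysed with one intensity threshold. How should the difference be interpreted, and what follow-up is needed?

The 30% deficit cannot yet be read as biological, and my first suspicion is undercounting. Larger nodes clear less completely and attenuate more light, pushing cells below a fixed threshold. Imaging order could add to this if treated nodes waited longer, since cleared GFP can fade over days at room temperature, or if the laser drifted.

Start with the existing data. Plot cell intensity and density against depth, and intensity against imaging day. Similar brightness near the surface with divergence deeper in suggests optical loss, while a trend with day suggests fading or drift. An intensity histogram cut off at the threshold indicates missed cells. Compare equivalent regions, since T cells concentrate in the paracortex.

Then recount using spot detection based on local contrast, validated against blinded manual counts in shallow and deep regions of both groups. Report total cells per node as well as density, because enlargement alone lowers density, and use the animal as the replicate.

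If treated cells are dimmer even at matched depth and day, reporter expression may have changed. A deficit that survives recounting could reflect altered homing, proliferation, survival or egress. The best independent test is flow cytometry of the contralateral or an equivalent node, with counting beads and ideally a congenic marker.

Next time, clear for as long as the largest nodes need, interleave groups during imaging, and consider far-red anti-GFP staining for better detection at depth. If intensity fell with day and your medium is aqueous, 1% (w/w) EDTP (Quadrol) in the matching solution and imaging bath may slow the fading. Try it on spare nodes first.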